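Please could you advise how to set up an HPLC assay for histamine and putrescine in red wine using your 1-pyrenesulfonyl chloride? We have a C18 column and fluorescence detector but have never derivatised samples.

The approach is to make the wine alkaline, heat it with excess reagent, quench, and separate the labelled amines on your C18. These are starting conditions to validate, so try each amine alone and a reagent blank before any wine.

- Prepare standards covering about 0.5 to 20 mg/L as free base, and treat them like samples. Add 1,7-diaminoheptane at 5 mg/L to both as internal standard.
- Shake 5 mL of wine with 0.25 g of PVPP for 15 minutes to remove polyphenols, centrifuge, and dilute tenfold with water.
- Mix 100 µL with 100 µL of 0.2 M carbonate buffer, checking that the pH is about 9.6, since acidity stops the labelling and signal falls from pH 10.
- Add 400 µL of fresh reagent at 2 mg/mL in dry acetonitrile. Cap and heat at 60 °C for 20 minutes in the dark.
- Quench with 50 µL of 0.1 M proline for ten minutes, then filter through PTFE into amber vials.
- Inject 10 µL and run 50 to 95% acetonitrile in water over 25 minutes, holding for ten, at 1 mL/min for a 4.6 mm column.
- Excite near 350 nm and detect near 485 nm, where doubly labelled amines emit and most reagent background is weak.

Putrescine gives one peak, but fully labelled histamine can give three, probably isomers, two before putrescine and one after. Using histamine alone, confirm which peaks grow with concentration, then sum their areas in standards and samples. Run cadaverine too, since it occurs in wine and can overlap the last one.

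Histamine may respond much more weakly than putrescine, so check its sensitivity first. If it is inadequate, try emission near 385 nm or dilute the wine less.

Spike a wine before the PVPP step and aim for 80 to 120% recovery. Low recovery or early peaks other than histamine's often mean low pH or too little active reagent. If correcting those doesn't help, calibrate by standard addition, as the internal standard may not correct matrix effects. For histamine at very low levels, OPA labelling is a well established alternative, but needs injection immediately after mixing.

The reagent is corrosive and moisture sensitive, so wear gloves and eye protection, and let the bottle reach room temperature before opening.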